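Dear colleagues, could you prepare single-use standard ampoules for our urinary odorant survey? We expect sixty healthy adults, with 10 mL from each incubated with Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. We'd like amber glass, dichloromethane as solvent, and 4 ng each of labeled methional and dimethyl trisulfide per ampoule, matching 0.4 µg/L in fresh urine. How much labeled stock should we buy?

Before you order, note that your amounts describe the sample as collected, while the ampoules will meet it after processing. People commonly carry such figures over when an analyte has no group that marks it as a likely product. However, a biological fluid contains many uncharacterized substances, and processing may turn them into compounds that nobody expected to increase.

Your 4 ng would cover up to 20 ng of analyte on a curve running from 1:5 to 5:1. A typical digest would exceed that, so you would have sealed your stock into sixty undersized portions and bought too little to replace them.

This incubation increases methional around 11-fold and dimethyl trisulfide around 16-fold, despite the absence of an obvious conjugation site. We can't tell you the precursors, but the purchase should follow those observed increases. From your starting estimate, each ampoule needs 44 ng of labeled methional and 64 ng of labeled trisulfide, or about 2.6 and 3.8 µg for sixty. We suggest buying at least double, because the supporting evidence is limited and individuals vary widely. Please try those amounts on several separate urines, adding them after incubation, before we seal anything. We'll then fill at the levels that come closest to 1:1, and hold the remaining stock for reruns.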